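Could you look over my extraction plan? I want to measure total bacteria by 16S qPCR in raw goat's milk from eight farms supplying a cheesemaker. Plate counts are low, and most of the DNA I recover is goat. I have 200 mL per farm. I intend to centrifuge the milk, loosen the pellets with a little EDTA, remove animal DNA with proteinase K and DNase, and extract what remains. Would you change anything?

Put the EDTA into the milk before you centrifuge it. Mix 45 mL milk with 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, giving 30 mM, then spin at 13,000 × g for 20 minutes at 4 °C. Remove the fat and all but 1 mL of supernatant. Resuspend, spin at 16,000 × g for one minute, and take the pellet into host depletion in 100 µL.

Your current order packs casein into a clot around the bacteria. A brief EDTA treatment afterward does not make up for that, even if you calculate that there is enough chelator. With cow's milk and this kind of depletion, expect spinning first to cost up to about two cycles, or three- to fourfold in signal.

The evidence is thin and may not carry over to goats, so try both orders on replicate aliquots of one milk. Look for an unclotted pellet and a lower 16S Ct, well clear of your blanks. Then use one order for all eight farms.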